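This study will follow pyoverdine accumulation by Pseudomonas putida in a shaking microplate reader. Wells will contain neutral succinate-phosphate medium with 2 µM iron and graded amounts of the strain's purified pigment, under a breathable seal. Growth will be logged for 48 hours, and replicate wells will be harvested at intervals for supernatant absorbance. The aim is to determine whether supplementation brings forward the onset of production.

The primary comparison will use wells given pyoverdine first and freshly dissolved ferrous sulfate second, so binding precedes precipitation. At 2 µM, this salt can sustain repression for two aerated days without a chelator. Ferric chloride wells will be analyzed separately, because their iron-limited controls can produce so heavily that an inducer appears inhibitory. Onset will be judged after subtracting the added pigment. Since support comes from one strain and medium, we will first verify that unsupplemented ferrous wells grow with negligible production, titrating iron if necessary.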